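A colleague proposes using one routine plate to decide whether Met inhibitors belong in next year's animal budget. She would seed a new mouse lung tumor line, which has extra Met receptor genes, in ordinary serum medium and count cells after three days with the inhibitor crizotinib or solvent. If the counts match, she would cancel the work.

Run both treatments with and without Met's ligand, hepatocyte growth factor (HGF, 250 ng/mL), using washed cells and a starting count. One line from a recurrent mouse mammary tumor needs HGF to multiply despite Met amplification, and crizotinib suppresses that growth. If her lung cells need it too, stalled controls could get a useful drug canceled. Experience differs among laboratories, so her solvent wells must show whether they do. If growth requires HGF, she should keep supplying it and base the budget on drug versus solvent in its presence.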